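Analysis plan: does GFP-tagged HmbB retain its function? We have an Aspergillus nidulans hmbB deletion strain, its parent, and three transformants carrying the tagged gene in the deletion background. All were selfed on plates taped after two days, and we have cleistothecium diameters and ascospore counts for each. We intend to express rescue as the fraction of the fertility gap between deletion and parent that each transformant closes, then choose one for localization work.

The deletion baseline must be measured again first. This mutant makes tiny, nearly barren cleistothecia on both taped and ordinary unsealed plates, yet forms some full-sized ones on deep, unsealed agar. It apparently needs intermediate oxygen restriction, so our counts may understate its capacity several hundredfold.

We will grow all strains, matched for veA, on 40–45 mL of complete medium per 9 cm dish, never sealed, at 37 °C in darkness. Colonies will have free edges. Taped and ordinary unsealed plates will run alongside, since the evidence for this volume is limited.

Separate plates will be harvested at two, four and six weeks. Mutant spores become abundant at four to six weeks while viability falls toward zero, so week four is the primary endpoint. We will record size-class frequencies and individually measure, crush and count at least ten cleaned perimeter cleistothecia, scoring miniatures separately.

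Viability will be 100 × colonies / ascospores plated, using at least 100,000 deletion spores. Rescue will be (transformant − deletion) / (parent − deletion), calculated for each trait within each condition. A few large cleistothecia alone will not establish rescue.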